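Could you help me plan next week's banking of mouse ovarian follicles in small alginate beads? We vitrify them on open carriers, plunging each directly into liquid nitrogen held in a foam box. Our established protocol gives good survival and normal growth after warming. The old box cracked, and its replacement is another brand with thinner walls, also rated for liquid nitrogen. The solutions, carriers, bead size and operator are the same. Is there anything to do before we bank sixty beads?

You can proceed with your established protocol.

A change of foam container matters in passive slow freezing, where heat escapes through the walls into a −80 °C freezer. There the insulation helps set the cooling rate, and a replacement can cool much too quickly while next-day viability still looks fine. That situation calls for a logged temperature curve and a pilot followed for several days.

Your carriers go directly into liquid nitrogen. Their cooling is set by the carrier, the sample volume and the plunge, and none of those has changed. The box merely holds the bath, which stays at about −196 °C whatever the wall thickness. Slow-freezing targets such as 1 °C/min do not apply to vitrification.

1. Check that the box is clean, dry and undamaged. Set it up in a ventilated area and wear your normal cryogenic protection.
2. Fill it to the usual depth. Keep extra nitrogen nearby, since thinner walls may let it boil away sooner.
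3. Label the carriers and bring the solutions to the temperatures your protocol specifies.
4. Move the beads through the equilibration and vitrification solutions in small groups, keeping strictly to your established exposure times.
5. Load each carrier with the usual minimal volume and plunge it promptly. Consistent timing and volume deserve most of your attention.
6. Cap the carriers as you normally do, and keep them submerged during transfer to the storage tank.
7. Warm your customary quality-control beads rapidly, take them through the usual dilution steps, and judge them by your existing criteria.
8. Enter the storage positions and the replacement box in the batch record.

The new box gives you no reason to add a cooling study or delay the sixty beads.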